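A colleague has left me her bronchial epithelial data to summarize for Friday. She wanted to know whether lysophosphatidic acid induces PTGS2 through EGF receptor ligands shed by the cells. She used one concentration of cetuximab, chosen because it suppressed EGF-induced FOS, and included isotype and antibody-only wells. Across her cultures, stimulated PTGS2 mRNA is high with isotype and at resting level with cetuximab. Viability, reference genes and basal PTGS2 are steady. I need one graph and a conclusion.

Does it matter that she picked the dose using FOS? It would if PTGS2 had stayed high. A gene that saturates at very little ligand can remain fully induced after a less sensitive marker has collapsed, and I would then need ligand and antibody titrations on PTGS2 before trusting a negative result.

But PTGS2 went back to its resting level. The blockade was evidently strong enough for the gene we care about, so there is no surviving response for residual signaling to explain. I can analyze these data as they stand.

I will normalize to the reference genes, calculate induction over the matching unstimulated wells, and compare cetuximab with isotype on the log scale, paired by culture. The graph will show individual cultures and the estimated effect with its confidence interval. The steady viability and basal expression argue against a general loss of cell function.

My conclusion will be that this induction depends on the EGF receptor under her conditions, consistent with signaling by shed ligands. Identifying which ligand would take a separate experiment.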